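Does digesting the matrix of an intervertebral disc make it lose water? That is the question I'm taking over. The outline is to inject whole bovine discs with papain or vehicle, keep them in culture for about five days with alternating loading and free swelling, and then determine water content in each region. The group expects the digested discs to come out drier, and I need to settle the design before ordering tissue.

Each final water reading is the disc's original hydration plus whatever changed during culture, and that holds for controls too. Vehicle outer annulus can get wetter while papain-treated annulus stays about where it began. With only those two groups, I could easily read a rise in one as a fall in the other. Above all, then, I need fresh tissue from the same animals.

Other labs' results are mixed, so I'll begin by finding out whether our controls swell. Comparing day 0 and vehicle-cultured outer annulus from about five animals will also tell me how large the main experiment should be.

For that experiment, I'll randomly assign each animal's discs to day 0, vehicle or papain, with a standard wash for all. The day 0 discs get sampled at the outset, uninjected and unloaded. I'll harvest the rest after overnight recovery so that they share a point in the loading cycle.

From each disc I'll take separate pieces of outer annulus, inner annulus and nucleus, about 50 mg apiece. They go onto the balance immediately and then into the lyophilizer until their mass stops changing. Percent water is 100 × (wet − dry)/wet.

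Within each region I'll compare all three groups, including animal in the model and adjusting the confidence intervals for multiple comparisons. I'll choose a margin beforehand and claim a match only if the whole interval fits inside it. Even a match to day 0 won't mean the tissue is unaffected, as a real loss might be cancelling out swelling.

I'll also measure glycosaminoglycan in tissue and medium to confirm digestion. Water is a poor guide to that, since the nucleus can lose roughly half its glycosaminoglycan and be almost as wet after free swelling.

I'll order enough for one extra disc per animal, report both references, and claim net dehydration only where papain tissue is below day 0.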